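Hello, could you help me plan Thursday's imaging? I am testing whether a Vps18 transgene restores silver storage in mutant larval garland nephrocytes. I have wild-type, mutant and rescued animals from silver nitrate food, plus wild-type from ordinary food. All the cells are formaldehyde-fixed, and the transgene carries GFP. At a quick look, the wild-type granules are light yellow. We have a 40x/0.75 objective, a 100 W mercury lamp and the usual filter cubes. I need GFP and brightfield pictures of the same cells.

Plan to brown those granules with a fixed UV dose before taking the brightfield pictures. Left yellow, they are easily missed, which could hide a real rescue. The change is permanent, so uneven exposure would also distort your comparison.

1. Warm the lamp and calibrate on spare silver-fed wild-type cells, photographing at 0, 5, 10, 20 and 40 seconds of total DAPI-cube exposure. Keep the shortest time after which nothing darkens further. Expect roughly 10 seconds, although no optimum is established.
2. Lock the camera settings on that developed sample.
3. Find your experimental clusters using transmitted light only.
4. Record GFP first, with equal exposures in all groups, because UV can bleach it.
5. Give every cluster the timed UV dose through the 40x, including blank-looking mutants. Leave attenuation and field diaphragm untouched, and expose no cluster twice.
6. Close the shutter and collect a brightfield focus stack.

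Treat the ordinary-food cells likewise, expecting no brown granules. Judge rescue by the return of distinct granules, since their shade is not a validated measure of silver quantity.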